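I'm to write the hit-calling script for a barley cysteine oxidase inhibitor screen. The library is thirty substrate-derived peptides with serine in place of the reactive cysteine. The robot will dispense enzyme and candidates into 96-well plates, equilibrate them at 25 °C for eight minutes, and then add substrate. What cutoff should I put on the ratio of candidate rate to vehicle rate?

Any cutoff assumes that binding pushes the ratio down. But these wells give the enzyme an early encounter with a dummy substrate, and a protein can stay changed after such a ligand leaves. The ratio would then mix two effects.

Arabidopsis PCO4 can come out of that treatment several times faster, probably in a more active conformation, so even an inhibitor can score as an activator. I don't know that barley does this. If it does, those eight minutes will make my script reject real hits.

Before fixing a threshold, I'll ask for a few candidates to be run both ways, premixed with substrate and preincubated with enzyme, each with vehicle and unrelated-peptide controls. The script will keep the orders separate and flag higher preincubated ratios as possible priming. By default, hits will come from simultaneous addition, where the ratio falls below one by more than control scatter.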